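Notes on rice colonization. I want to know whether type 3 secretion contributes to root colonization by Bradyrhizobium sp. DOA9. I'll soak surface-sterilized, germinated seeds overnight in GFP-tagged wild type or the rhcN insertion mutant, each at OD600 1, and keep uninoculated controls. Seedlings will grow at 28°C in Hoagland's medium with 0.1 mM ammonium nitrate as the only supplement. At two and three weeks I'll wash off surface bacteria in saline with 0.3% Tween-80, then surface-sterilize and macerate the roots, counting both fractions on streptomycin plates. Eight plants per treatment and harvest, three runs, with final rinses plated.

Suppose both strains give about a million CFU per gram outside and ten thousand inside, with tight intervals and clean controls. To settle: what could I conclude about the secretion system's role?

RhcN is the ATPase that powers type 3 export, so its disruption should disable secretion. Equal counts then raise the question of whether the wild type was using the system at all. In bradyrhizobia these genes are typically induced by plant flavonoids through NodD and TtsI, and no inducer is added here. However, the bacteria spend weeks on and inside living rice roots, exposed to the host's own signals. If rice fails to induce the system, that is a reason it makes no contribution to colonization, rather than an artefact. Adding a legume inducer would address a different question. Silence would mislead only if this culture setup suppressed a signal that rice normally supplies, and nothing about a low-nitrogen mineral medium particularly suggests that.

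A second consideration is that the heavy inoculum might conceal a small advantage in early attachment. That is possible, especially in the surface fraction. Yet the internal population requires entry and survival, and clean final rinses argue against surface carryover. A substantial defect would have to be fully compensated in both compartments by two weeks to go unseen. Agreement at both harvests makes a major lasting role unlikely, although a transient or competitive effect remains untested.

The supported conclusion is that a functional type 3 secretion system is not required for DOA9 to colonize the surface or interior of these rice roots, and makes no detectable net contribution to population size at two and three weeks under these conditions. Any effect on those counts is limited to what the tight intervals allow. The result does not say whether the system is expressed on rice, or what it does in legumes or in soil competition, but those questions need not be settled for this conclusion to stand.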